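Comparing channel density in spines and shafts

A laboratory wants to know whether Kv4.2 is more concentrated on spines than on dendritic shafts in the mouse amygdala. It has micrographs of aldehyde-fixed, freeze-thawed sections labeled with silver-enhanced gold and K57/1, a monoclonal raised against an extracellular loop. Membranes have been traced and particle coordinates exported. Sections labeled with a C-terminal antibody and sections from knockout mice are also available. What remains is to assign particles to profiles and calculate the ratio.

The ratio depends first on which profile owns each particle. Assign membrane-associated gold to the profile whose cytoplasm it lies in, because K57/1 labels the cytoplasmic side in such tissue despite its extracellular immunogen. A script that searches outside each outline would discard genuine label and could credit it to a neighboring profile.

This behavior is unexplained and rests on limited, qualitative evidence, so verify it before counting.

1. Plot signed particle distances from cleanly cross-sectioned dendritic membranes, including both sides.
2. Check that K57/1 matches the C-terminal antibody in side and distribution, and that its labeling disappears in identically processed knockouts.
3. Confirm the compartment with peroxidase labeling, which should leave product inside dendrites.
4. Set a counting band around the observed peak and use it for both spines and shafts.

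For each compartment, divide accepted particles by traced membrane length and subtract the corresponding knockout density. Divide the corrected spine density by the corrected shaft density for each animal. The result describes relative labeling and does not give absolute channel numbers.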